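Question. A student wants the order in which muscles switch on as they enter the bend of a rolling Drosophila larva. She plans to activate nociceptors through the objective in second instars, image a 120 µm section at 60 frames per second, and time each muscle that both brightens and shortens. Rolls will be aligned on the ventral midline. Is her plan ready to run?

Model answer. Stimulating from the viewing side can skew which part of an oriented behaviour is recorded. Larvae roll toward nociceptive input, so about 80% of her rolls will show contraction, probably because the light is more effective on the near side. This is costly when an experiment requires the rarer, relaxing view.

Hers requires recruitment onsets, and contracting views are exactly where those are measured. The trigger suits the question, and she has no reason to change it or collect extra rolls.

She should proceed as planned, expressing each onset as a fraction of the time between successive centrings of the ventral midline, and ranking the muscles by that value.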